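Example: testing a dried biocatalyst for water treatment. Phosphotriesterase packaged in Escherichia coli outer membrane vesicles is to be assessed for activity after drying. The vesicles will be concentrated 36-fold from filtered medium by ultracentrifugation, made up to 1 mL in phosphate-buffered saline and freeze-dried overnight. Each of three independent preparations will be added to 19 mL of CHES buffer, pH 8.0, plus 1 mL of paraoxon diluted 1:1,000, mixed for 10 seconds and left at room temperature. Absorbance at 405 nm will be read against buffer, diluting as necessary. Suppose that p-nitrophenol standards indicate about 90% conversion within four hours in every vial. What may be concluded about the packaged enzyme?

Phosphotriesterase cleaves paraoxon to diethyl phosphate and p-nitrophenol, which is mostly in its yellow, ionised form at pH 8.0. Assuming neat paraoxon was diluted, each vial contains roughly 0.2 mM substrate. Conversion of 90% corresponds to an undiluted absorbance of about 3 in a 1 cm cell, well above the likely scattering from the diluted vesicles.

Could the paraoxon have broken down without the enzyme? At pH 8.0 and room temperature, spontaneous hydrolysis has a half-life of weeks or longer, so it would contribute roughly 1% at most in four hours. E. coli vesicles have no appreciable paraoxonase activity of their own, and their ordinary phosphatases do not efficiently attack phosphotriesters. Neither source could approach the conversion observed, so the lack of an enzyme-free vial does not leave the result in doubt.

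The packaged phosphotriesterase is therefore active after freeze-drying and rehydration. In all three preparations, enough activity survives to hydrolyse about 90% of the paraoxon in a 21 mL sample within four hours at room temperature.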